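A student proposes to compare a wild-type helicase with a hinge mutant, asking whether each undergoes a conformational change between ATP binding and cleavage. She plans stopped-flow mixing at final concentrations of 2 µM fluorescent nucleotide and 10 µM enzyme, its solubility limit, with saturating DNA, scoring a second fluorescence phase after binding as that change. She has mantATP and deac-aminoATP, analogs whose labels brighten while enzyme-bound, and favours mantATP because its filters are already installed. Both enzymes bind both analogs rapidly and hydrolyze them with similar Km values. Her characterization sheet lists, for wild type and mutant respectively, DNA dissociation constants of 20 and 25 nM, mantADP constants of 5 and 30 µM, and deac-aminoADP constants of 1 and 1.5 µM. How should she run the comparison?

On the substrate side, mantATP looks fine. Both enzymes bind both analogs rapidly and have similar Km values, so nothing there favours changing filters. The DNA constants barely differ, and saturating DNA makes that difference irrelevant anyway.

The ADP constants look irrelevant too, since she cares about events before cleavage, and with enzyme in excess there is only one turnover and little product inhibition. But the label keeps reporting after cleavage. Whether it stays bright depends on whether the product stays bound, so let's work that out for 10 µM enzyme and 2 µM nucleotide.

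Allowing for depletion, constants of 5 and 30 µM leave about 64 percent of mantADP on the wild type and only 24 percent on the mutant. Product release could therefore produce a second fluorescence phase in both, probably much larger in the mutant, without any conformational change before cleavage. It would be a falling phase, but direction cannot identify it, because a rearrangement could also dim the label. It could also cancel a real rise and make the mutant appear to lack the step, which is just the result one would readily believe of a hinge mutation.

Could she add enough enzyme to hold the product? The mutant would need nearly 300 µM for 90 percent occupancy, and she is already at the solubility limit. With deac-aminoADP, however, the same calculation gives about 89 and 85 percent bound. Release then contributes little, and nearly equally for the two proteins. I am confident that this makes it the better probe, although how badly mant would mislead depends on rates we don't have.

Even retained nucleotide might change brightness upon cleavage, so the fluorescence trace alone cannot place a phase before the chemistry.

She should change the filters and run both enzymes with deac-aminoATP at the planned concentrations, alongside a rapid-quench cleavage time course under matching conditions. A second phase counts as the proposed conformational change if it develops ahead of product formation, while one that tracks cleavage remains unassigned.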